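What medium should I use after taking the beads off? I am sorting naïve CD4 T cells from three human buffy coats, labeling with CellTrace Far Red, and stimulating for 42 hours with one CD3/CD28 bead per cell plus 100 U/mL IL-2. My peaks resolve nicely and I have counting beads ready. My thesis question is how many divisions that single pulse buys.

The standard choice is to block the cells' own IL-2 and add no cytokine, but that starves them, leaving too few for a dependable estimate by the time division plateaus.

Block and feed together instead. Wash twice, count your starting population, and resuspend in complete medium with 31.6 U/mL recombinant human IL-2, 1 µg/mL basiliximab (anti-CD25), and 5 µg/mL anti-IL-2 (MQ1-17H12). It sounds contradictory, especially at about three times the neutralizing capacity, but the cells live longer and still stop dividing on schedule. Don't count on that without the basiliximab.

On four consecutive days, count live cells per peak, numbering the undivided peak zero. With C_i = N_i/2^i for N_i cells in peak i, your answer is the largest daily value of Σ(i × C_i)/ΣC_i.

Run plain wells to see what endogenous IL-2 does, and antibody-only wells to test the recipe, which comes from one lab. Feeding should preserve more cohorts without shifting mean division or the drop in Myc. If you see additional division, titrate the IL-2 down.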